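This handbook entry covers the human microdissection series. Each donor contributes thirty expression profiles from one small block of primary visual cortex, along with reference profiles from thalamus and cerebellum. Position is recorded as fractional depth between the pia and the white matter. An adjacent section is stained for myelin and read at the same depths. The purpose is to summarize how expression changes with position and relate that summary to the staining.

Expression varies fairly little from one cortical area to another, and its broad trends may be pieces of axes that span the brain. That is why a partial least squares fit against stereotaxic coordinates should keep noncortical tissue, even for a cortical target. Here, however, position means depth within one block. Layers differ strongly, the series covers the entire axis, and the reference tissues have no place on it. Analyze the cortical profiles as usual.

1. Set aside thalamus and cerebellum, because assigning them a neocortical depth would mean inventing data.
2. Correct donor effects across each complete series, so that differences between layers survive.
3. Fit partial least squares of centered expression against standardized depth, which finds gene combinations that covary with it.
4. Choose the component count by predicting depth in withheld donors, since neighboring slices are too alike to provide an independent test.
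5. Refit, compute the scores, and regress stain intensity on them jointly.
6. Compare with a smooth function of depth alone, because two layered profiles can agree simply through position.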